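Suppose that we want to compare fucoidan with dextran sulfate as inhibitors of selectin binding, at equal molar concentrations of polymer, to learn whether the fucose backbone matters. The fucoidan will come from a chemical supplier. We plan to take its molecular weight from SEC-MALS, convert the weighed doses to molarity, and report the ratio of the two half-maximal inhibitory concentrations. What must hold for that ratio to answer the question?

The backbone must contain fucose. Scattering reflects mass, and carbohydrate infrared bands reflect common C–O bonds, so neither identifies it. One "fucoidan" shows both signals with only mannitol detectable among its sugars and almost no sulfur.

Identity therefore requires sugar and sulfur measurements. Assuming all sulfur is bound sulfate and each residue has six carbons, sulfates per sugar equal (%S/32)/(%C/72), or 2.25 × (%S/%C).

Screen for infrared sulfate at 1210–1260 cm⁻¹, obtain those percentages by combustion, and quantify acid-hydrolyzed sugars chromatographically, including mannitol. Calculate molar potency only if fucose is major and sulfate substantial.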